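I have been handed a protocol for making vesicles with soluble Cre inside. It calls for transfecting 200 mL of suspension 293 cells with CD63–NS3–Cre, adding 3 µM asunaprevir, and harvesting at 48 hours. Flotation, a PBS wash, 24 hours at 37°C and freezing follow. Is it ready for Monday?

The protocol treats an enzyme as something I can pause in culture and restart in a tube. Those are separate claims, and when only the pause works, the product is left as precursor however good the yield looks.

That is what happens with this cassette. Inhibited cultures give vesicles with barely detectable free Cre, and even 72 warm hours add no appreciable cleavage. The cause is unproven. I would be freezing anchored Cre and labelling it soluble.

I need two changes before Monday. The main flask gets no asunaprevir, because unblocked cleavage appears slow enough to allow loading as well as release. The 37°C hold also goes, so I will isolate at 4°C and freeze straight away at −80°C. Only a small side culture gets 3 µM drug, to show me where uncleaved fusion runs when I blot for free Cre.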